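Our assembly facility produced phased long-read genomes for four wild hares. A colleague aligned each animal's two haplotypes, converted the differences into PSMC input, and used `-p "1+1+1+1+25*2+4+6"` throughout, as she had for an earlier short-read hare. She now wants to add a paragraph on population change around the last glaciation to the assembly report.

Accurate long reads still leave PSMC with few recent coalescences to work from. Dividing the first interval may have suited the earlier hare, yet it can manufacture a peak in another individual just as it can erase one. Before writing, she should also run `"4+25*2+4+6"` and `"2+2+25*2+4+6"` on every assembly. She should then pick, separately for each hare, the curve with the least pronounced one-interval spike, even if the picks differ. A spike that any pattern eliminates is probably artificial, while one that none eliminates leaves that period unresolved.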